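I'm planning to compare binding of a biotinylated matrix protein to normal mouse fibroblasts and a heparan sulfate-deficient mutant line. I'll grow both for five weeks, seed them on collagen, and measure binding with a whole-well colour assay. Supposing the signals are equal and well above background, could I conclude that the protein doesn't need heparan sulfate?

Not yet, because you would be relying on a population keeping its composition through weeks of division, and whichever cells expand fastest increase their share. Even permanently gene-edited cells can dwindle in a dish, probably because toxic delivery sets them back against unedited neighbours. Any sugar-producing cells in your mutant would likewise dilute the defect and could hide a real requirement.

I can only suspect this in fibroblasts, but deficient CHO stocks can become mostly heparan sulfate-positive within weeks, even at low passage, for unknown reasons. Stain both your lines with 10E4 antibody at the assay passage and examine them by flow cytometry. Equal binding supports independence if the parent is positive and the mutant uniformly negative. If it is mixed, isolate a negative subclone and repeat.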